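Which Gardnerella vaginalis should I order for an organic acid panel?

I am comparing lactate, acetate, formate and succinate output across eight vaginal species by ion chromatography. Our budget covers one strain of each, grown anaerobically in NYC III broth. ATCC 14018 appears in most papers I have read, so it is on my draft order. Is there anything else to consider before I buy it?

Best answer: Get UPII 315-A, which secretes formate as other Gardnerella do. The type strain, ATCC 14018, releases none detectably, probably because a premature stop codon interrupts its pyruvate formate-lyase gene. Your panel would lose a product that another vaginal anaerobe can feed on.

For all eight species, inspect each candidate's own genes for your four acids, looking for stops, frameshifts and truncations. When the strains arrive, confirm secretion in three cultures after about 48 hours, subtracting sterile broth. Let type status decide only between strains whose pathways work.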